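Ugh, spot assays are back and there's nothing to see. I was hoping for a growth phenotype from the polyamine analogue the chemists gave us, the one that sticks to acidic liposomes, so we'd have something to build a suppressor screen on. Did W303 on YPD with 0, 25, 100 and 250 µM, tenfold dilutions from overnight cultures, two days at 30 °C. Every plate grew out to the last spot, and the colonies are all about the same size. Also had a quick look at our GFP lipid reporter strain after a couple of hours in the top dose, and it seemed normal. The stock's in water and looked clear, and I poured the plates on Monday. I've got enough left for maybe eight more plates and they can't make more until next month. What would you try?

I'd switch to small liquid cultures in defined medium. YPD's salts and anionic components can mask cationic compounds, and spots easily miss modest slowing.

Try SC buffered to pH 7 with 50 mM MOPS, since polyamine uptake is poor in acid, alongside unbuffered SC. Use 100 µL wells, log-phase cells at OD600 0.01, and twofold dilutions from 1 mM, with untreated controls. Follow growth for 24 to 48 hours. Duplicate series in both media use less compound than one 100 µM plate.

If it binds PIP2, lowering that lipid may expose a phenotype, so also compare cells expressing galactose-inducible soluble PI3K p110α with kinase-dead controls, both in galactose. A normal-looking PIP2 reporter may just be outcompeting your compound. Recheck with myristoylated p110α, which partly reduces rim labeling, and look for further loss on treatment.

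If growth is unaffected, lower the magnesium to about 50 µM to reduce competition, or try tpo1Δ to reduce export.

Save the remainder for confirming a hit on agar, adding compound at 55 °C, or select suppressors by serial passage in liquid.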